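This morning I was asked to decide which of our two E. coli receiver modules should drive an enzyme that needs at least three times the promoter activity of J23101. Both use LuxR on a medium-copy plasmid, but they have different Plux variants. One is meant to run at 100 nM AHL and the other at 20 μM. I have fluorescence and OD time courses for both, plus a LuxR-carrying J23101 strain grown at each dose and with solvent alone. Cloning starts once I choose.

Dividing each module by its dose-matched reference could pass a module that is too weak. LuxR plus AHL can repress J23101, and losing a fraction r inflates the ratio by 1/(1 − r). That could mean four- to fivefold at 20 μM and less at 100 nM, so even the ranking could flip. Here is what I need to do.

1. I will confirm that the reference shares the modules' backbone, reporter, ribosome binding site and promoter–reporter junction.

2. I will check that its LuxR cassette is identical and in the same location. On a medium-copy plasmid, the cassette alone can cost about half the output, probably through competition for resources.

3. I will take the solvent-only culture as my reference. If we later use cells that make AHL, I will need a reference without LuxR and a separate measurement of the cassette's burden.

4. I will subtract background from fluorescence F and optical density OD, then average S = (dF/dt)/OD over exponential growth.

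5. I will calculate relative promoter units as S(module at its working dose)/S(solvent-only reference). Both modules get the same denominator, and only a module that reaches three qualifies.

6. I will use the treated references solely to estimate r = 1 − S(with AHL)/S(without AHL). To interpret any drop, I will run J23101 and PlacIQ with and without LuxR, each with and without AHL. A J23101 drop that needs both components while PlacIQ holds steady means specific repression. If both promoters fall, I should suspect a global effect. Normal growth excludes neither repression nor burden.

7. I will look up what drives luxR. If it is J23101, J23102 or J23104, it needs the same check.

The evidence for this repression is thin and its mechanism is unknown, so I won't borrow a correction factor. My recommendation will state that the reference carried LuxR and received no AHL.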